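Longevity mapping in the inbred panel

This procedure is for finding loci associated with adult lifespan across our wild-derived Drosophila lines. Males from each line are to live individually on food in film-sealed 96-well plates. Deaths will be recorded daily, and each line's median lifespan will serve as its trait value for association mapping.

Give every line fresh plates every 2–3 days.

1. Keep one schedule throughout the panel. Weekly changes lower four-week survival in Oregon-R and Canton-S males, and if some of our lines share that sensitivity, we could end up mapping housing tolerance.
2. Do not substitute bigger wells, because they do not rescue those males.
3. Maintain parallel vials, since frequent transfers may not restore full lifespan. Map from the vials if plate survival falls short.
4. Book transfers for Mondays, Wednesdays and Fridays, so that no gap exceeds three days.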